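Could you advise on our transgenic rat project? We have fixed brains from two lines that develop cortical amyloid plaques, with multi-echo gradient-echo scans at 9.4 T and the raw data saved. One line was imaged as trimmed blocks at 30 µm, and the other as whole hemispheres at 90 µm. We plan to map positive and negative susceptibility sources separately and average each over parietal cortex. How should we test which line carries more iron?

These maps arise from fitting each voxel's signal across echoes, after phase has been inverted to susceptibility, so they depend on how finely the fields around plaques were sampled. In fixed amyloid mouse cortex, DECOMPOSE-QSM gives a higher paramagnetic mean (PCS) and a lower diamagnetic magnitude (|DCS|) at 90 µm than at 30 µm. The two do not simply shrink together, and your hemispheres could falsely appear richer in iron. The evidence is narrow and comes from mice, so check it in your rats.

Denoise the complex block data and retain echoes at about 3–15 ms. Crop k-space to 45, 60 and 90 µm without changing the field of view. Rerun unwrapping, background removal, per-echo inversion and decomposition on every version, holding physical kernel sizes constant. Shrinking completed maps will not reproduce the effect.

Plot PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) against voxel size, avoiding vessels and cut edges. Then compare the lines only at 90 µm, and support any iron claim with ferritin staining.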